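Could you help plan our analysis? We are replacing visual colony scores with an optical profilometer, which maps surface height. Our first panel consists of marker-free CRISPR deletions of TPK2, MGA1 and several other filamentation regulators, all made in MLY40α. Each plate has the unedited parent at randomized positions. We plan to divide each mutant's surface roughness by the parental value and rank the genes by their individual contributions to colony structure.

Normalizing to the parent is the standard approach and helps with plate variation, but it cannot remove an interaction between a deletion and a mutation the parent already carries. MLY40α has one such mutation, RIM15 1216G>T, which stops the protein at codon 406, before its kinase domain. Alone it barely changes wrinkling, but it greatly enhances the weak effects of tpk2Δ and mga1Δ. Your instrument would be precisely measuring double mutants.

1. Sequence RIM15 in your parent and in MLY41a, the nominally congenic partner with the intact gene. Check any genome data for other stops and frameshifts.
2. Rebuild the panel in verified RIM15⁺ MLY41a. This matters most. Alternatively, repair the allele in MLY40α and confirm the repair by sequencing.
3. Match controls for lineage, ploidy and mating type. MATα colonies are somewhat less complex independently of RIM15, and diploids are largely smooth.
4. Where old and new knockouts disagree, cross the RIM15⁺ knockout to a marked rim15Δ of the opposite mating type. Dissect tetrads, following your unmarked deletion by PCR, and collect wild type, both singles and the double in each mating type.
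5. Grow several segregants per genotype together on yeast extract and peptone agar with 0.5% glucose. Scan on day six, and also score coded images by eye.
6. Within each mating type, calculate each loss as the wild-type value minus the mutant value. Synergy means that the double's loss exceeds the sum of the two single losses.
7. Restore RIM15 in the double mutant and check that the milder phenotype returns.

Rank genes using only the RIM15⁺ knockouts. The evidence for synergy is qualitative and covers TPK2 and MGA1, so let your crosses settle the other genes and check that roughness tracks the visual scores. Expect a full rim15Δ to be somewhat more severe than the stop allele.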